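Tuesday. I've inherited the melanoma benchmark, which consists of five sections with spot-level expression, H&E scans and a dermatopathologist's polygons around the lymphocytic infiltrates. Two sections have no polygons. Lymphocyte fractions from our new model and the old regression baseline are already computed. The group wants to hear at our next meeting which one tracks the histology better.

What makes a spot negative here? Only that nobody circled it. Whole infiltrates could be uncircled, even on those two blank sections, and whichever model found them would lose points.

So before scoring, I'll gather both models' unusually high unmarked spots, an equal random sample, and some circled spots. Another pathologist should rate the shuffled, spot-sized crops low, middle or high, without seeing groups or predictions. If the disputed spots beat random ones on a one-sided rank-sum test and look like circled ones, I can't trust my negatives. If they look random, I'll suspect the models.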